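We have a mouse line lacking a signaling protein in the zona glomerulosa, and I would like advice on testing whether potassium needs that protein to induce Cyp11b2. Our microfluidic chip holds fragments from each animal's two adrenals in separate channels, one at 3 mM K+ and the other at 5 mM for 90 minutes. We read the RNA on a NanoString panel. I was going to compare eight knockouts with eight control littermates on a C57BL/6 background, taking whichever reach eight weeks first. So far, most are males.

A genotype difference in these counts arises when control tissue responds to potassium and mutant tissue responds differently. That depends on sex: female fragments approximately double their Cyp11b2, but male fragments show no detectable rise. In a mostly male cohort, both genotypes could look flat even if your protein is essential.

Wait until you have eight females of each genotype. Put them on potassium-deficient food (below 0.02%) overnight, as the working procedure does, though the benefit of this has not been isolated. Equilibrate all channels at 3 mM before switching the stimulated ones.

Normalize counts to housekeeping genes, calculate log2(stimulated/unstimulated) for each animal, and compare genotypes with Welch's t-test. Before spending knockouts, verify that control females give a value around 1 on your chip. If they do not, review the sex and feeding records before raising potassium.

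The evidence on males is sparse, so your spare ones could usefully be run alongside as a separate check. Keep them out of the main comparison, since even a balanced mixture could halve the apparent effect.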